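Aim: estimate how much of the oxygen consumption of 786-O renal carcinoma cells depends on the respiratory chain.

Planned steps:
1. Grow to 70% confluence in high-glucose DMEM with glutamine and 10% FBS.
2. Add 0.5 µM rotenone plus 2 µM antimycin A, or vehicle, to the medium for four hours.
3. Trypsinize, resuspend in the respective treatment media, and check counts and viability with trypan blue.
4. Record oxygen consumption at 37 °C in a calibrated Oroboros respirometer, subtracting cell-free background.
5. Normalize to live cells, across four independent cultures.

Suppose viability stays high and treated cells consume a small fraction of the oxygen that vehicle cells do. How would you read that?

My first question is whether these cells can tolerate four hours without a respiratory chain. A cell that depends on oxidative phosphorylation would lose its ATP, and its oxygen uptake could fall partly because it was dying. But 786-O cells lack functional VHL and are strongly glycolytic, and the medium supplies plenty of glucose. With high viability and normalization to live cells, death is an unlikely explanation.

That glycolytic habit could also mean modest respiration, which makes the sensor's own oxygen consumption and chamber leakage more important. The instrument is calibrated and cell-free background is subtracted, though. Remaining error might blur the exact size of the small residual, but it would hardly create a large gap between treatments.

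Could inhibition wear off during harvesting? Both compounds bind tightly, and the cells return to their treatment media, so I doubt it. Serum binds some of each drug, but incomplete inhibition would understate the respiratory share, and the low residual leaves little room for that. Blocked complexes can also leak electrons to oxygen, and four hours could shift other oxidase activities a little. Neither effect is likely to overturn a large decrease.

Finally, these are adherent cells measured in suspension, and detachment may change their energy demand. Both groups are handled alike and retain their fuels, so this defines the conditions of the estimate without undermining the comparison. The aim also concerns oxygen use alone, so it needs no assumption about where most of the ATP comes from.

I would go ahead as planned and read the result as showing that most oxygen consumption by 786-O cells under these conditions depends on the respiratory chain. The share is approximately one minus the ratio of treated to vehicle rates. I am quite confident that the risk of this reading misleading you is low.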